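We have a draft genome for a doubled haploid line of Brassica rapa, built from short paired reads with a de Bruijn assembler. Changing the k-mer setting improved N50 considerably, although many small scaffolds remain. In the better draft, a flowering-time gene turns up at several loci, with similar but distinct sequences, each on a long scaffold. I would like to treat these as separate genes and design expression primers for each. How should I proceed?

Go ahead and treat them as candidate paralogs. The deciding fact is that the line is a doubled haploid, so its two chromosome sets are essentially identical.

False gene copies are a concern when short reads come from a substantially heterozygous individual. An assembler can then write each allele out separately, especially at settings that shatter the assembly. Your plant offers no such allelic differences, and Brassica rapa retains many true duplicates from an ancient genome triplication. Ordinary validation is enough.

First, confirm that each locus has a complete gene model and that mapped read pairs support its connection to the flanking sequence. Next, compare the neighboring genes with a published Brassica rapa genome, and build a gene tree to assign names. Then align the predicted transcripts and place the primers' 3′ ends on bases that distinguish the copies. Search every primer pair against the whole draft, including the small scaffolds, for unintended targets. Finally, measure amplification efficiency, inspect the melt curves, and sequence each product to verify that it comes from the intended gene.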